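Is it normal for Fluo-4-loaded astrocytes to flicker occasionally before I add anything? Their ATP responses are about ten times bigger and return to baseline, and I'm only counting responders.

Yes, that's normal. Astrocytes produce spontaneous calcium transients, and occasional small flickers alongside large ATP responses that return to baseline are what you'd expect from healthy, well-loaded cells. With a tenfold difference in size, they should have little effect on your responder count, so carry on with the same protocol.

A few habits will keep the scoring clean:

- Record about 60 seconds of baseline and use each cell's median background-subtracted fluorescence as F0, so that a stray flicker doesn't skew it.
- Set one ΔF/F0 threshold comfortably above the flickers and apply it to every condition. Two to three times a typical flicker is a reasonable starting point with your separation.
- Count only rises that begin within a fixed window, such as 30 seconds after ATP reaches the cells.
- Include a buffer-only addition, because astrocytes can respond to the fluid movement itself. Scoring it the same way gives you your false-positive rate.
- Report responders as a percentage of all loaded cells for each coverslip, selecting the cells before you look at their responses.

I'd only revisit this if the flickering builds during a recording or the baseline creeps upward. That usually means too much excitation light, so reduce the intensity or exposure first.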